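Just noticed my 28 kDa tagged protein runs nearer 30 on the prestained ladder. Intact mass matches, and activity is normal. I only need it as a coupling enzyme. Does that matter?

No, that doesn't matter, so go ahead and use it. The matching intact mass is much stronger evidence than gel position, and normal activity is what you need from a coupling enzyme.

A 2 kDa difference is ordinary for SDS-PAGE. Prestained markers give only approximate sizes that shift with the gel and running buffer, and tagged proteins often run a little slowly. Use the calculated mass for molar concentrations, and note that it runs near 30 so nobody wonders about the next batch.

When you set up the coupled assay, just confirm that doubling the coupling enzyme leaves the measured rate unchanged, which shows it isn't limiting.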